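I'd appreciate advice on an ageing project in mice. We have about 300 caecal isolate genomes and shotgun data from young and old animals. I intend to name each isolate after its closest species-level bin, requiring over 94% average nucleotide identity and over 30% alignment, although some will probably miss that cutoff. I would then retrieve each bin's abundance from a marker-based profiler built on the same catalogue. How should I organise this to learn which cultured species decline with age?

Run simulated reads from every bin through your profiler before retrieving any abundances. In human gut collections, genomes assigned to one bin can consistently be reported under another despite matching releases. That rests on limited evidence from one database, so for mice it is a risk to test. A direct lookup could hand an isolate another bin's age trend.

I would use this plan, although its benefit to final results hasn't been established.

1. Randomly choose three to five genomes per bin, add all that miss your cutoff, and generate tenfold coverage with ART. Those amounts are only a first guess.
2. Profile each genome alone, with the version, database and options used for the mice.
3. Retain confirmed names, and switch a whole bin when its sampled members all give one different name. If they conflict, start by profiling the remaining members and looking for contamination, then decide genome by genome.
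4. Let below-cutoff genomes take their profiler label, and omit those neither method assigns.
5. Record abundance as unknown for any named isolate undetected in its own reads.

Then test for age effects with the tables joined on the profiler's labels.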